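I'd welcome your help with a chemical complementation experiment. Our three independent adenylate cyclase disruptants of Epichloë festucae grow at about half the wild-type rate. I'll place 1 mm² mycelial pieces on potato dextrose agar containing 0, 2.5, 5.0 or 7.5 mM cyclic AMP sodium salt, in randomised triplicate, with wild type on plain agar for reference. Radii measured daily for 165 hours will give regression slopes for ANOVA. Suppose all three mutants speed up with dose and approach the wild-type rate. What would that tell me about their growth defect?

With wild type only on plain agar, the main alternative to consider is that the supplement stimulates growth regardless of genotype. It brings in sodium, could shift the pH somewhat, and might be broken down into usable nutrients. To explain your result, however, those effects would have to nearly double the extension rate. Up to 7.5 mM sodium salt is a small osmotic change, potato dextrose agar is already rich, and using the salt avoids the acidification caused by the free acid. A minor contribution is possible, but a near-complete rescue by those routes is unlikely. Including wild type across the same doses, plus a 7.5 mM sodium chloride control at matched pH, would be an inexpensive way to measure it.

Slow-growing mutants can also acquire suppressors and produce faster sectors. These would arise sporadically, though, and would hardly give an orderly dose response in three independent strains inoculated from the same cultures as their untreated controls. The need for millimolar concentrations is unsurprising, because cAMP crosses membranes poorly and is degraded by phosphodiesterases.

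Your result would be good evidence that the growth defect is largely due to insufficient cAMP. Supplying the product bypasses the disrupted enzyme, and agreement among three disruptants makes unrelated mutations an improbable cause. It would also show that the downstream machinery remains responsive, and that the intact cyclase protein is largely dispensable for radial growth on this medium when cAMP is provided.

The conclusion applies to colony extension, so branching and biomass would need their own measurements, and the effective external dose will not tell you the normal intracellular concentration. Reintroducing the wild-type gene would provide the complementary genetic confirmation.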